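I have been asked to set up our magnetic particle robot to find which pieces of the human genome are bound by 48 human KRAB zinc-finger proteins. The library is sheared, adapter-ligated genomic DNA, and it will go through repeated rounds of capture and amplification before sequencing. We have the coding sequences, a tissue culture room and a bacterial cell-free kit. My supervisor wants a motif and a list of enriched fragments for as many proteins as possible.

Whether a zinc-finger array enriches any particular DNA depends heavily on where the protein was made. Genomic fragments and a robot do not change that, so my first order will be wheat germ extract. I can plan on about half the proteins working, whereas human lysate would give perhaps a third as many and the bacterial kit fewer still. Human cells are tempting for their native folding, but that does not reliably translate into motifs.

I will put each insert into an SP6 wheat germ vector behind eGFP, with an additional array-only construct for the large ones. I need 5 µL of high-yield coupled transcription-translation reaction per selection per cycle.

The robot program will run as follows.

1. Load anti-GFP antibody onto protein G magnetic beads, at 1 µL of slurry per selection.
2. Block beads and plates with BSA for 15 minutes, then wash.
3. Capture protein for an hour at room temperature, and wash out extract and template DNA.
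4. Incubate with the library for an hour in mild buffer containing zinc and about 140 mM KCl at pH 7, then wash extensively.

After every amplification, I will add fresh primers and nucleotides for one extra cycle, then use mung bean nuclease to remove single strands before the next round.

I will use fluorescence and blots only to catch failed expression, because productive and unproductive wells can look identical. A well passes when it enriches a motif that I can confirm, preferably by another assay and otherwise by a replicate. I won't discard one just because it disagrees with the recognition code or comes with a second motif.

Lysate is my fallback for failures and for proteins likely to need mammalian partners or modifications. Some may have no sequence preference at all. Since the size of the source effect is uncertain, I will include a few matched constructs and known binders from both sources in the same run and count reproducible motifs.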